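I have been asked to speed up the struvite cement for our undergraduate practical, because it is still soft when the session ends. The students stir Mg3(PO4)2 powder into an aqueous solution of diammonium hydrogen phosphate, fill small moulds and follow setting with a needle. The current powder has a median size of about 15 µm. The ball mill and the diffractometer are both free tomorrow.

I will mill the powder finer and compare setting times at the same powder-to-liquid ratio, since more surface should speed dissolution. I would hesitate with a water-free glycerol paste. There, water must soak in from outside, and fines apparently obstruct it, giving dittmarite instead of the more hydrated struvite without improving conversion. Our students use an aqueous solution, however, so water surrounds every grain from the start. Ordinary milling is the right move. I will try several milling times, keep one that leaves time to fill the moulds, and confirm the phases by diffraction.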